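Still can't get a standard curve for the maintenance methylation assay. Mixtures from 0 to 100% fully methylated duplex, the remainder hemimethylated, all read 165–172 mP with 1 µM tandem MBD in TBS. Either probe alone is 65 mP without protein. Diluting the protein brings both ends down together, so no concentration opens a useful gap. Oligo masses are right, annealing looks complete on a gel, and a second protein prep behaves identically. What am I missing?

Most likely, TBS has too little salt. At about 150 mM NaCl, a tandem MBD can bind both probes almost equally, probably because linking domains strengthens nonspecific electrostatic binding, which salt suppresses. The 100 mP rise shows that binding works, and your dilution series rules out simple protein excess.

Try 400 mM NaCl with 1.5 µM protein and 10 to 20 nM probe in 20 mM HEPES pH 7.4, 0.5 mM EDTA and 0.5 mM DTT. The salt effect varies between labs, so check it by titrating protein against both probes at 150, 300, 400 and 500 mM NaCl. Go up to several micromolar, since salt weakens binding, and include protein-free wells for each buffer.

You want the hemimethylated probe to fall toward 65 mP while the fully methylated one stays high. A gap of 50 mP with standard deviations of 3 to 5 mP is ample, and you can then rebuild the mixture curve, fitting in anisotropy units and checking linearity.

Salt inhibits DNMT1, so run the methylation without NaCl, then add an equal volume of MBD and salt at twice their final concentrations, for example 3 µM in 800 mM NaCl. This also stops the reaction and releases the probe from the enzyme. Make the standards in the same final mixture.

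If salt alone is not enough, titrate protein against a completely unmethylated version of the duplex alongside your two probes.

- If the unmethylated probe binds weakly, the protein is recognizing methylation, but one methylated strand is enough. Try a single MBD, preferably from MBD2, or a probe with only one or two CpGs to reduce avidity. Remove any GST tag, since it dimerizes.

- If all three bind similarly, nonspecific binding is still dominating. Unlabelled competitor such as poly(dI-dC) may help, so test 0, 5 and 50 µg/mL, added after the reaction. Avoid salmon sperm or calf thymus DNA, which is methylated.

If no condition opens a gap, switch to a restriction readout. GlaI cuts suitable fully methylated sites much faster than hemimethylated ones, so a hairpin carrying a fluorophore and quencher gives a signal that rises with maintenance methylation. For keeping your present duplex, a luminescent SAH detection assay is the easier fallback.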